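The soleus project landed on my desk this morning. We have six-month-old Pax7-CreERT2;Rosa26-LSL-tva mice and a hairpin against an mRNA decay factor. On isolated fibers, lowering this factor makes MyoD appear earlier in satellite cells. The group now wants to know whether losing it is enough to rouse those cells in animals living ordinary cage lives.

These mice can express TVA on satellite cells, so RCAS is an option even without injury, which would itself rouse them. Despite its bias toward dividing cells, repeated dosing can label enough to score.

After tamoxifen, I'll give three daily tail-vein injections of concentrated mCherry/hairpin RCAS and collect solei three weeks later. Scrambled-labeled cells should be more than 95% Pax7+ and less than 5% MyoD+. Extra MyoD and red fibers with knockdown would suggest escape from quiescence.

Not every lab gets this working, so I'll check soleus labeling first.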